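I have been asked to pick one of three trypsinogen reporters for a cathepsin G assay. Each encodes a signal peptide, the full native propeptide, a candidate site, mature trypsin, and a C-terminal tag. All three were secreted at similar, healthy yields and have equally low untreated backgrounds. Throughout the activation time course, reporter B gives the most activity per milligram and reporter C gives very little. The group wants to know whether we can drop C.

Activity per milligram depends both on cleavage and on how much of the protein is activatable. When a new site replaces trypsinogen's acidic propeptide, yield and activity can fall together, making a good site look bad. In that case I would restore the segment upstream and retest before rejecting anything.

These reporters already carry the whole propeptide, however, and all express well. The ordinary ranking therefore stands. I will drop C and advance B, reporting its activated Vmax divided by its untreated Vmax as the signal window.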